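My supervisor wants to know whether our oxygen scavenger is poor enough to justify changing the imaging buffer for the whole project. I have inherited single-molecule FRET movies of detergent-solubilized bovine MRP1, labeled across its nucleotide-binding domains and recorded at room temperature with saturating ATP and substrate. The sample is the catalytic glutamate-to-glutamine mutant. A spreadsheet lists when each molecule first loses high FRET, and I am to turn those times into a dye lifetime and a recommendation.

Those times measure the dye only if the protein holds still. Blocking hydrolysis leaves closure reversible, and under these conditions I should expect this mutant to open after about 30 seconds, much as wild type does. Opening and bleaching rates add, so a dye that lasts 100 seconds would seem about four times worse. I might condemn a good buffer.

I need to return to the raw traces and separate irreversible signal loss from FRET drops that recover. Then k_bleach is the number of bleaching events during closed segments divided by the total closed time observed. An opening censors its segment, contributing time but no bleaching event. My recommendation will rest on 1/k_bleach.

If we want a continuously closed sample for later buffer tests, I will try both the mutant and wild type with 1 mM orthovanadate, keeping ATP and substrate present. For each I will measure the closed fraction and calculate 1/τ_closed = 1/τ_observed − k_bleach. Neither earns the job unless it clearly outlasts untrapped wild type.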